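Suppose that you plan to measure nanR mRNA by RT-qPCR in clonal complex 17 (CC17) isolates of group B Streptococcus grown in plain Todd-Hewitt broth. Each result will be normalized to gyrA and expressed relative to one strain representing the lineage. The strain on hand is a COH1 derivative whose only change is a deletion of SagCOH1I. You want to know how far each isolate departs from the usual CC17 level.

Use the derivative as planned. A calibrator sets the CC17 baseline for nanR too low when, like the easily transformed BM110, it lacks SagCOH1II. That restriction-modification system, present in about 90% of the lineage, blocks incoming plasmids and raises nanR mRNA through methylation.

Your strain is missing a different system. SagCOH1I methylates DNA without affecting transcription in this broth, and SagCOH1II remains intact. Harvest at matched OD600, calculate ΔCt as Ct(nanR) − Ct(gyrA), and subtract the derivative's ΔCt from each isolate's to get ΔΔCt. Report relative expression as 2^(−ΔΔCt).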